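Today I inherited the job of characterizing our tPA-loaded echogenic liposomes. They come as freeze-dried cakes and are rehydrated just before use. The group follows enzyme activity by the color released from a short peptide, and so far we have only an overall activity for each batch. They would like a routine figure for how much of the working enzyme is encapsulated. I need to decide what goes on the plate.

Enclosed tPA in these rehydrated particles can be accessible to a short peptide yet hidden from proteins. An intact reading may thus include nearly everything, and subtracting it from a lysed reading could give zero for a perfectly good batch. I need a protein, PAI-1, to switch off the exposed enzyme.

I'll measure four initial rates: untreated (A), inhibitor alone (B), detergent alone (C), and detergent followed by inhibitor (D). Treatments will last five minutes each, using 0.5% Triton and three moles of active PAI-1 per mole of tPA, before dilution and assay.

My figure is 100 × B/A, accompanied by the background, 100 × D/C. I must remember that stubborn activity in B is what I'm looking for. It should persist as I raise PAI-1 and collapse in D, while free tPA should be almost entirely inhibited.

Not every lab sees such easy substrate access, so I'll test ours. If C, adjusted for Triton's effect on free tPA, is clearly above A, I'll put that adjusted value into 100 × [1 − (A − B)/C].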